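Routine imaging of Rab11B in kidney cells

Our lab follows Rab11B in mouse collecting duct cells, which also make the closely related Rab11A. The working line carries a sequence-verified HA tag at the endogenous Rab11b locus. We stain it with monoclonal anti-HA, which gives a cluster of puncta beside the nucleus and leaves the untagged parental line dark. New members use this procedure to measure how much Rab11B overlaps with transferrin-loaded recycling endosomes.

Antibodies raised against a family member, even in a knockout animal, can stain a paralog and mislead you where the target is scarce. Our antibody recognizes a tag that Rab11A lacks, and parental cells are dark, so ordinary colocalization is appropriate.

1. Plate tagged and parental cells at equal density, because crowding affects endosome arrangement.

2. Load fluorescent transferrin for 30 minutes at 37 °C in serum-free medium, so that it reaches recycling endosomes.

3. Rinse quickly and fix in 4% formaldehyde for 15 minutes, since living cells soon release the transferrin.

4. Permeabilize, block and apply anti-HA and secondary antibody to both lines together, so that the parental cells provide a matched background.

5. Acquire channels sequentially and below saturation to limit bleed-through and preserve intensity differences.

6. Subtract background and calculate the fraction of HA intensity within the transferrin mask for each cell. Keep one threshold rule so that sessions are comparable.

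7. Summarize by independent culture, since neighboring cells are not independent replicates, and report the result as the distribution of HA-tagged Rab11B.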